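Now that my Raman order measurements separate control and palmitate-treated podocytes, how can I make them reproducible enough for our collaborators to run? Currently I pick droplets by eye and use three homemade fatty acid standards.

Replace picking by eye with a written sampling rule, and give both labs the same standards and analysis script. Selection is probably your biggest bias, since conspicuous droplets may differ in order.

Code the dishes, visit preset stage positions, and randomly choose five droplets above a fixed size, say 1 µm, in each of ten cells. Average by cell, then dish, and use at least three independent cultures. If palmitate produces irregular deposits, specify whether they count.

Keep your three standards if they bracket your cells' scores, match their band shapes and read the same at five positions, since mixtures rich in palmitic acid can separate and may not reproduce ordered droplets. Prepare one batch by weight and store single-use aliquots in glass under nitrogen at −20 °C or colder. If they fail these checks, use mixtures of the phospholipids DPPC (DPPC-d62 if you measure C–D) and DOPC, which mix more evenly. Cover DOPC/DPPC ratios from 0 to 8, and overlay them on your podocyte spectra to confirm the match.

Specify the palmitate to BSA ratio, fixation, storage time, objective, power at the sample, exposure and measurement temperature, which strongly affects order. Start each session with silicon at 520.7 cm⁻¹, and lock the script's baseline, fitting window and rejection rules.

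Have a colleague try the protocol unaided, then send your collaborators coded control and treated samples, plus example spectra with expected scores. If they recover the separation with different absolute values, report differences from each lab's own controls.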